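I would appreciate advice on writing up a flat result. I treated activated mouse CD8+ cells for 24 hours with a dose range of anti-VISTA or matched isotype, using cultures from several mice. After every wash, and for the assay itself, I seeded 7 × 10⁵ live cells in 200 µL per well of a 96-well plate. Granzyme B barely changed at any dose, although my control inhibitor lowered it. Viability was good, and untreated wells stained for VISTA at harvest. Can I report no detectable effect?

Yes, you can. A negative result with this antibody would be suspect if the blasts had been rested or assayed at ordinary expansion densities. Once thinned to under about three million per milliliter, mouse CD8+ cells can lose surface VISTA overnight, leaving nothing to bind. Your seeding works out to 3.5 million per milliliter at each stage, and the untreated wells were still positive at the end. The target was available, so go ahead with a conventional analysis.

Average the technical replicates within each mouse. At each dose, calculate the difference in granzyme B between antibody and isotype for that mouse, then plot the mean paired difference with its confidence interval. Show the inhibitor response to establish that the readout could move, and include the viability and VISTA staining. State the seeding conditions in your methods.

Word the conclusion as no detectable effect of this antibody on granzyme B over 24 hours at the doses tested. The intervals will tell readers how large an effect you can exclude. Your culture protocol needs no change.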